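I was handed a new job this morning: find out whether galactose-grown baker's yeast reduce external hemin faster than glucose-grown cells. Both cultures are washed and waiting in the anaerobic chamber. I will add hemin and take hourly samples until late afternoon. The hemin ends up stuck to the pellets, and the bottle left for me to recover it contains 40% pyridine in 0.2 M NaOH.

That 40% pyridine would be touching whole cells. It would push the ferrous signal upward, probably through lysis, and I would mistake that for activity. Signals stay fairly steady at 10–20%, even with alkali, so the NaOH can stay.

Working anaerobically, I'll wash each pellet for 1–2 minutes with 10% pyridine in 0.2 M NaOH, spin at once, and bring only the supernatant to 20%. Once repeat scans agree, I'll calculate 100 × A557 before dithionite / A557 after, then compare the cultures' slopes across incubation time.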